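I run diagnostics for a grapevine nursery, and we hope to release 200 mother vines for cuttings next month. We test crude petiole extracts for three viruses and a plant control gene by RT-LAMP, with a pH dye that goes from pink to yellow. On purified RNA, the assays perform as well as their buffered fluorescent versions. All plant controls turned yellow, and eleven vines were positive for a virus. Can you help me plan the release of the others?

Hold the release until you know that each virus assay changes colour reliably in petiole extract. Sap can slow amplification or resist the pH drop, leaving a tube pink even though product has formed. One weak primer set may suffer alone, so an abundant plant transcript and agreement on purified RNA cannot clear the vines.

For each virus, prepare replicate tenfold dilutions of known infected tissue in virus-free petiole homogenate, keeping the total amount of tissue constant. Extract as usual and read the colour. Then run those reactions on a gel, well away from your setup area, and test the same material by RT-qPCR.

Pink reactions with ladders indicate that the dye missed amplification. Detection by RT-qPCR alone points towards weaker amplification. The size of any gap in grapevine cannot be predicted from other materials.

Wherever colour loses the dilution series earlier, retest the release candidates for that virus by RT-qPCR. Do likewise for any assay you cannot validate in time. Where the limits match, accept the existing negatives.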